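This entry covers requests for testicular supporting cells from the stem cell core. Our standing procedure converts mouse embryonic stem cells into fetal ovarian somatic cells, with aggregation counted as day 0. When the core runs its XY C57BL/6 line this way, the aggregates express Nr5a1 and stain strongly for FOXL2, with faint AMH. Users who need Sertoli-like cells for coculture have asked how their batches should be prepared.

1. Choose 10% KnockOut Serum Replacement, which reportedly works better than 15%.
2. Introduce 20 μM IWR1 on day 4, because blocking WNT redirects these otherwise ovarian cultures. A customary 2 μM is tenfold below the established dose.
3. Retain 20 ng/mL BMP4 in that feed. Although it is pro-ovarian in embryos, it belongs to the induction medium and permits functional Sertoli-like cells.
4. Hold FGF9 at 2 ng/mL, since adding more cannot replace the inhibitor.
5. Harvest near day 8, because the cells are still incompletely differentiated on day 6.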